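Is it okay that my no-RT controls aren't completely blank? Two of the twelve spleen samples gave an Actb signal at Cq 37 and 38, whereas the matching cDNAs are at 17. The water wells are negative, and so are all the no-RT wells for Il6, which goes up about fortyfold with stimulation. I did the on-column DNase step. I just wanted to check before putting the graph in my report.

Yes, that's fine, and you can put the graph in your report with all twelve samples included. Your no-RT signals are 20 to 21 cycles later than the matching cDNAs, so they contribute roughly one millionth of the Actb signal. A common rule of thumb asks for a gap of at least five cycles, and ideally ten, which puts you far clear of any concern.

An occasional Cq of 37 or 38 represents a few template molecules at most, or a little primer dimer if you're using SYBR Green. On-column DNase rarely removes every trace of genomic DNA, and Actb is especially good at revealing what remains because it has processed pseudogenes, which even intron-spanning primers can amplify. At that level, whether a well comes up is largely chance, so there's no reason to treat those two samples differently from the other ten.

Your fortyfold Il6 induction is unaffected. The Il6 no-RT wells and water controls are clean, and the Actb background is far too small to shift the normalisation. You don't need to subtract anything, repeat the DNase treatment or rerun the plate.

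In the methods or figure legend, you could write: "RNA was treated with DNase on-column. No-template controls and Il6 no-RT controls showed no amplification. Actb was detected in two of twelve no-RT controls (Cq 37 and 38), at least 20 cycles later than in the corresponding cDNA, and was considered negligible."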